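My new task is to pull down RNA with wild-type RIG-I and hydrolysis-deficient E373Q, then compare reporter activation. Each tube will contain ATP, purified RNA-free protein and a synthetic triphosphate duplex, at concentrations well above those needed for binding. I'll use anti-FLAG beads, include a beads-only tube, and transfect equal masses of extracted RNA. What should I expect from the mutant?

RNA sticking to the beads is the usual worry, but the beads-only tube will reveal that. What catches my eye is a binder that has trouble letting go. Such a protein can fill up with an abundant wrong partner and miss the right one. That is probably why E373Q from infected cells yields essentially inactive RNA, far weaker than dilution predicts: host RNA takes the place of viral RNA.

Displacement needs a competitor, though, and my tubes contain just one RNA species. E373Q binds pure triphosphate RNA well, and whatever either protein recovers will be the same duplex.

I therefore expect similar activity per nanogram from both. I'll run the pulldowns as written, measure the yields, transfect equal masses and compare the background-subtracted signals, reporting them as results for the purified duplex.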